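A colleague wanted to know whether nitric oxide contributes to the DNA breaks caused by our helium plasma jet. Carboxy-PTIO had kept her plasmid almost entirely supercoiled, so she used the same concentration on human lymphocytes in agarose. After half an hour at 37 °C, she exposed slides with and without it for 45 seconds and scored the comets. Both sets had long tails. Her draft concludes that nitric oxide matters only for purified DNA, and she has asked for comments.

The conclusion needs slides that received carboxy-PTIO and no plasma. This compound alone can bring lymphocytes to roughly 60% visually scored damage, with plasma adding nothing further. Her two sets could therefore have long tails for different reasons. Plasmid would give no warning, since it has no metabolism, membranes or nucleases. Evidence for this artefact is limited, and other laboratories find the compound harmless or protective in different cells and assays, so she should check her own.

She should incubate unexposed, embedded lymphocytes with the scavenger exactly as before, alongside solvent, buffer and a positive control. If it raises damage above buffer beyond replicate variation, she should reduce the concentration or incubation and confirm that plasmid is still protected. If no condition is both harmless and effective, she needs another scavenger.

She can then compare scavenger and vehicle at zero and several nonsaturating exposures, in at least three independent experiments. A normal start and shallower rise would indicate protection, which an unrelated scavenger should confirm. For now, the draft should call nitric oxide's role in cells undetermined and name reagent damage as a possible confounder.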